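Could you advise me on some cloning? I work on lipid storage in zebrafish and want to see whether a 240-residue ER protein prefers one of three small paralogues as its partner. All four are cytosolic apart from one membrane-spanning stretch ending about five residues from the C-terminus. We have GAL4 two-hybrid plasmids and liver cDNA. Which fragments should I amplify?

Most people would amplify just the soluble portions to help nuclear entry. That can wipe out the signal, because the anchors may mediate binding or align the partners, and intact tail-anchored proteins can interact selectively in this system. Amplify all four complete reading frames, stop codons included, and put GAL4 domains on their N-termini. Treat these as your main experiment. In parallel, delete the anchor from either partner and from both, swapping bait and prey. Include an unrelated ER tail-anchored control. The evidence is mostly from plants, so verify any preference by co-immunoprecipitation.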